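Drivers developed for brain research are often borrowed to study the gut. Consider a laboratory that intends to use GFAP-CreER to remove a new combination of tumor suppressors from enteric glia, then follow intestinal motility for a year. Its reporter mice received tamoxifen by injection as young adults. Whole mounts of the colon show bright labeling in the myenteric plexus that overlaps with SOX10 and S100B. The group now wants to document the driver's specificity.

The customary check uses markers of lineages expected to express the promoter, and therefore cannot identify unexpected ones. Injected tamoxifen acts throughout the body, and GFAP-CreER can recombine in a small minority of skin endothelial cells. These may cause no lesions after Pten/Trp53 deletion, yet produce angiosarcoma in almost every animal when Ptpn12 is also lost. Skin tumors could thus cut short a gut experiment.

Survey induced and uninduced reporter mice with CD31 in every panel. Include the mediastinum and, above all, skin from the head, extremities and perianal region, however blank it appears. Identify vessels before viewing the reporter. Nuclear ERG and confocal stacks separate endothelium from neighboring glia, while PROX1 marks lymphatics.

At each site, divide labeled endothelial cells by all endothelial cells scored across sections and animals. If none of N is labeled, the 95% upper limit is approximately 3/N.

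Evidence is limited to one line on a largely FVB background, so each line and induction age needs measuring. Labeled vessels justify regular skin inspections, although they do not guarantee tumors.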